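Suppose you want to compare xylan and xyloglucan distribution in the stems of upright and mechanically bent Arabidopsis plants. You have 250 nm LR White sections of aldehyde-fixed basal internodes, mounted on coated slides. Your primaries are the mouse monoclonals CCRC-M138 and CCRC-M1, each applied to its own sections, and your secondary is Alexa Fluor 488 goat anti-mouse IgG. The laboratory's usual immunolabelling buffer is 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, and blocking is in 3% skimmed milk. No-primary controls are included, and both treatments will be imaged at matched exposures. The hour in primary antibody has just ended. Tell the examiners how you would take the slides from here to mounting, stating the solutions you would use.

At this point the sections carry bound primary antibody beneath a drop of unbound antibody. We need to remove the excess, attach the secondary and wash again without losing specific binding. Both primaries are mouse IgG antibodies, so the secondary suits them, and using separate sections avoids confusing their signals.

The ordinary course is to continue with the laboratory's buffer. If that left us with faint walls despite careful handling, my first suspect would be the 500 mM salt, which is well above physiological strength and could weaken an antibody's grip during washing. But is there reason to expect that here? High salt mainly discourages loose electrostatic sticking, whereas sugar recognition depends heavily on hydrogen bonding and close surface contact. This is also the established buffer, and nothing given suggests that either antibody fails in it. Changing it now could simply raise the background.

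Other concerns are smaller. Thin resin sections expose their epitopes at the cut face, so they need no permeabilisation. Coated slides should hold them through gentle washes. Lignin and aldehyde fixation can cause autofluorescence, but your no-primary controls will reveal that in both upright and bent stems.

I would therefore wash three times for five minutes in 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl. Next I would apply the Alexa Fluor 488 goat anti-mouse IgG, diluted about 1:100 in that buffer, for ninety minutes at room temperature in a dark, humid chamber. After three more five-minute washes in the same buffer, I would rinse briefly in distilled water to remove salt, drain, and coverslip in a buffered glycerol antifade such as Citifluor AF1. My two precautions would be to keep the sections wet throughout and to process both treatments and their controls together with identical timings. I am confident that this routine is appropriate, and I expect it to give a fair comparison at your matched exposures.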